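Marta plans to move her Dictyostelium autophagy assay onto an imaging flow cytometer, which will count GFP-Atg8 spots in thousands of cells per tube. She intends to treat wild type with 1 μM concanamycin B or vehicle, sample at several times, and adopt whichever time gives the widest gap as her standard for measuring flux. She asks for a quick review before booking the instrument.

However many wild-type cells Marta images, they cannot show that the whole gap depends on autophagy. The two hours this dose needs to clearly block flux also mildly alters puncta counts in Dictyostelium lacking Atg1, which make no autophagosomes. She should run that knockout, expressing GFP-Atg8, through the same drug and vehicle time course in independent repeats. Her starting point should be 1.5 hours, a workable compromise that still needs this check. She should adopt a time that gives measurable wild-type accumulation and little drug-induced change in the knockout by comparison.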